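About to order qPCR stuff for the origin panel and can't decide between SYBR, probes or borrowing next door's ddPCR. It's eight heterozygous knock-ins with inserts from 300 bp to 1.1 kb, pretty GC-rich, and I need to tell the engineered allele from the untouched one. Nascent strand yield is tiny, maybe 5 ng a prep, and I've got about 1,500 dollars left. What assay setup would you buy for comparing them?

I'd buy SYBR, with primers specific to the engineered allele and placed the same distance from the origin in all eight lines, even if that takes several pairs. The primers can distinguish the alleles, and you'll have money left for repeat preps.

Placement matters most. With inserts from 300 bp to 1.1 kb, a fixed backbone amplicon could make longer ones look weaker simply because it is farther from the start site. For G4-dependent origins, count from the 3′ end of the last required G4, downstream along the G-rich strand, and match amplicon midpoints within about 20 bp. One pair in a common tag or junction is fine if it keeps that distance. Initiation itself can shift, so confirm key differences at a second matched distance.

My order, at rough prices, would be:

- About 500 to 1,000 reactions of a hot-start SYBR mix that tolerates high GC should cost $300 to $500.
- Two candidate pairs each for the engineered allele, untouched allele, endogenous origin and origin-free background should cost about $150. Allow up to $300 more for construct-specific pairs. For the untouched allele, span the insertion site and check that only the short product amplifies.
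- Plates, low-binding tubes and betaine should add about $200.

Aim for 70 to 120 bp amplicons that avoid the G4 runs. Use 10 µl reactions with 300 nM primers, try annealing at 60 to 66 °C, and add 0.5 to 1 M betaine if needed. Require 90 to 110% efficiency, one melt peak and no engineered signal from parental DNA. Sheared genomic DNA from each heterozygous line makes an ideal standard for its pairs because the alleles are present 1:1.

Four assays in triplicate at 0.2 ng per well use 2.4 ng, leaving enough for one repeat. Pilot a spare prep first, since the background locus will run out of copies soonest. Normalize to the endogenous origin, accounting for copy number, and aim for three independent preps per line.

Switch to probes, typically $150 to $300 each, if nonspecific products persist or you need to multiplex to save template. Borrow the ddPCR if you're chasing differences below about 1.5-fold, but price the consumables first and remember that it won't fix having too few molecules.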